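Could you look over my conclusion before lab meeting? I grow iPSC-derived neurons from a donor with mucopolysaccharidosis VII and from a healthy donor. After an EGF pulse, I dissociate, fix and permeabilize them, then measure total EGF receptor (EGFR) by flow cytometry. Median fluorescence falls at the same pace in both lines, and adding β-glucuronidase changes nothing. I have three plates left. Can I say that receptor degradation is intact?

You can say that about EGFR only. Receptors reach lysosomes by different routes, and these neurons can clear EGFR while retaining the coxsackievirus and adenovirus receptor (CAR), which enters through lipid rafts. Spend your remaining plates on that comparison.

1. Prepare healthy, patient and enzyme-treated patient neurons.
2. In separate wells, bind EGF or the CAR ligand, recombinant canine adenovirus type 2 fiber knob, at 200 ng/mL for 15 minutes at 4°C. Switch to ligand-free medium at 37°C.
3. Collect EGFR samples at 0, 0.5, 4 and 24 hours, and CAR samples at 0, 0.5 and 2 hours. Adjust these starting conditions until healthy neurons show clear loss.
4. Keep permeabilizing, because surface staining alone would count uptake as degradation.
5. Subtract background and express each median as a percentage of its own baseline.

If only CAR persists in patient neurons, report a cargo-selective defect and judge the enzyme by whether CAR loss returns. Evidence for this pattern is thin, so confirm it in an independent differentiation.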